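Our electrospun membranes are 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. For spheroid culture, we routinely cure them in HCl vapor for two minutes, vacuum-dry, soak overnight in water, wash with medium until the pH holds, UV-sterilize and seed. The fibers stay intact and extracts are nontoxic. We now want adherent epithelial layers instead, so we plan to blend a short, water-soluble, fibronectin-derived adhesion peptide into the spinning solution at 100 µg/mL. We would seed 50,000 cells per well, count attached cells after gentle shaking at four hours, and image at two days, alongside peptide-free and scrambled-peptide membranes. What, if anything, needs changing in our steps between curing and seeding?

For cells to attach, the fibers must survive, be nontoxic and still carry anchored peptide at seeding. Your spheroid work establishes the first two. The third assumes that glutaraldehyde fixes the peptide while it crosslinks the polymer.

In HCl vapor, glutaraldehyde readily forms acetals with polyvinyl alcohol. Coupling to a peptide, however, mainly requires unprotonated amines, and strong acid leaves almost none. Your cure could therefore give sound fibers containing mostly unbound peptide.

Would it stay there anyway? A short, soluble peptide has less than a micron or so to travel out of a swollen fiber, so overnight is ample time to escape. Poly(acrylic acid) might hold some by charge, but the salts in medium would weaken that. You also start with only about 1 mg per gram of polymer, leaving little to spare. Your controls wouldn't identify this loss, since poor attachment on all three membranes would look just like an inactive peptide.

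The peptide needs a chance to couple before it meets a bath. Some glutaraldehyde should be attached at only one end, leaving aldehydes that can react once the pH rises. Your medium washes raise it too late, and the resulting imines are reversible unless reduced.

I would therefore add a coupling step between vacuum-drying and soaking, provided your peptide has a free amine outside its binding motif. Barely wet all three membrane types with amine-free buffer, strong enough to hold about pH 8.5, and keep them humid for a couple of hours. Once the acid is neutralized, include sodium cyanoborohydride to fix the linkage, working in a fume hood because acid releases hydrogen cyanide from it. Then soak, wash and sterilize as usual. Before the cell comparison, confirm retention through the full process with labeled peptide, and repeat your extract toxicity test.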